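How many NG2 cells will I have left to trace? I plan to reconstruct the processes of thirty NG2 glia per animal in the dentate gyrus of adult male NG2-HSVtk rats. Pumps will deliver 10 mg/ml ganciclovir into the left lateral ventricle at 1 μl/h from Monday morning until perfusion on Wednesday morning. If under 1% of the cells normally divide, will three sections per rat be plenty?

Your division figure comes from undisturbed tissue, and it won't limit killing under continuous high-dose infusion. Although ganciclovir mainly kills dividing cells, this regimen removes over 99% of hippocampal NG2 glia in these rats within two days, probably because deaths push survivors into division. Neurons suffer substantial damage too. Results differ between labs, so first compare NG2+/Olig2+ density on the left side in transgenic littermates given drug or vehicle for two days. Plan on almost nothing to trace by Wednesday, and drop the thirty-cell quota for treated rats.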